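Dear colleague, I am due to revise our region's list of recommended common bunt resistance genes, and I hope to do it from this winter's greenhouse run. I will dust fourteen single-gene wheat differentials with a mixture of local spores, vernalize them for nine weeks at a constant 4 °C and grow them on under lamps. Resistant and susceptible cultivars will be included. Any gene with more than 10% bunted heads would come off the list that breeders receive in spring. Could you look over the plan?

A list issued from that run alone could tell breeders to abandon genes that still work in their fields. After long, constant cold and greenhouse growth, several differentials exceed 10% with a spore mixture that they withstand outdoors. My own suspicion is that this treatment helps infection along and blunts certain genes. Your check cultivars will not alert you, because highly resistant and susceptible wheats behave as expected throughout.

Your spores and regime may or may not produce the same split, so I would proceed as follows.

First, and most importantly, give the greenhouse run a field counterpart. Prepare enough of one spore batch for both, and include all fourteen differentials and the susceptible cultivar in each. If you have missed autumn sowing, do the paired test next season and postpone any removals.

Second, coat the seed with 0.75 g of spores per 100 g. Sow it locally in autumn in two randomized blocks, with about 140 plants per plot, and aim for comparable numbers per line indoors.

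Third, at maturity, count a head as diseased if even one spikelet is bunted. Divide diseased heads by total heads, and fail a line above 10%. Make sure the susceptible cultivar is heavily diseased in both settings before reading anything into a pass.

Fourth, set the two verdicts side by side for each gene. Resist summarizing them as a correlation, which can look excellent while particular genes fall on different sides of the threshold.

Finally, sort the list. Genes with matching verdicts can be monitored indoors from then on, and those failing in both places can be removed. For greenhouse-only failures, I think the best starting policy is to go with the field and sow them for a second season. Recommend them meanwhile only in combination with other effective genes, as one site's pass may not hold across the region or over the years.

For this spring's circular, leave the existing genes listed and mark any greenhouse failures as awaiting field results.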